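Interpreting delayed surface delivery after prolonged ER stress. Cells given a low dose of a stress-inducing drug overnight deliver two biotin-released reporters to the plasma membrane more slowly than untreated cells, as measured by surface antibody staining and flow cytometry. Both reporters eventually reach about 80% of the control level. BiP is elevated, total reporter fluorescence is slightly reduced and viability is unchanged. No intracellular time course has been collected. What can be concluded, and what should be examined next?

You can conclude that overnight stress slows the surface appearance of both reporters, but not which step is affected. Raised BiP supports an active stress response, making slower folding or ER exit the best bet. The 80% plateau may simply reflect lower expression, so first normalise surface staining to total reporter fluorescence per cell, and scale each curve to its own plateau to compare half-times.

Next, image an intracellular time course with a Golgi marker, every one to two minutes for 60 to 90 minutes after adding 40 µM biotin, in cells of matched brightness. Slow ER emptying points to release, folding or export. Normal Golgi arrival followed by slow emptying points to a later step. If both are normal, examine endocytosis and antibody recognition. Fixed samples at 0, 10, 20, 30, 60 and 90 minutes will do if live imaging is awkward.

Both reporters share a release mechanism, so check that more biotin does not remove the delay, and follow an endogenous cargo by pulse-chase before claiming a general secretory defect. Endo H resistance is a useful measure of medial Golgi arrival, unless the drug is tunicamycin, which blocks the N-glycosylation it relies on.

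Finally, repeat with a mechanistically different stressor, since glycosylation block or calcium depletion can impair trafficking directly. Include a two-hour treatment to help separate immediate effects from those of prolonged stress.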